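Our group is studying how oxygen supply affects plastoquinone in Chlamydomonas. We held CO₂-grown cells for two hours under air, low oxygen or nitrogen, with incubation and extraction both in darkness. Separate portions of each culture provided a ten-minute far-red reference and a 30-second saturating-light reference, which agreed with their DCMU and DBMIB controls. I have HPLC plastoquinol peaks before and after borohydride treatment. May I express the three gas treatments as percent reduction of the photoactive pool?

Yes, the standard normalization suits this experiment. It becomes misleading when Chlamydomonas spends minutes in visible light, which can drive reduction well past a brief saturating reference, probably by exchange with stored plastoquinone. Your gas treatments were incubated and extracted in darkness, so that light-driven overshoot does not apply.

First, obtain the reduced fraction of total plastoquinone, F, by dividing each untreated peak by its borohydride-treated partner. Do the same for the far-red reference (F_ox) and the saturating reference (F_red).

Next, calculate percent reduction as 100 × (F − F_ox)/(F_red − F_ox), using each culture's own references. Carry their uncertainty through the calculation, since the gap between them is typically only around 0.3. Leave small excursions beyond either endpoint as they are.

Finally, compare the three gases across replicate cultures, presenting F, the references and the percentages with the incubation and reference lighting conditions. Expect aerated cells near the oxidized end and anoxic cells toward the reduced end. You can read the low-oxygen treatment directly on that scale.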